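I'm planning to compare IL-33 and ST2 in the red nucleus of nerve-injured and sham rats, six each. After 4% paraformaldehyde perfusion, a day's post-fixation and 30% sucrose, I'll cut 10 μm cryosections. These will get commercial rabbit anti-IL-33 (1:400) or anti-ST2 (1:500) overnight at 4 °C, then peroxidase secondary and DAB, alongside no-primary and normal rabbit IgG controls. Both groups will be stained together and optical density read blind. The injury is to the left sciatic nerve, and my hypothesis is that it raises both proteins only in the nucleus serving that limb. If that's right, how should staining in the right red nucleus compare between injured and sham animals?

Let's draw the midline and put the injury on the left. Rubrospinal fibres cross in the ventral midbrain, and limb information relayed through the cerebellum also crosses on its way to the red nucleus. The nucleus serving our injured limb is therefore the right one. We should mark one side of each block so that orientation survives sectioning and mounting.

Now we ask whether brown product really represents IL-33 and ST2. Our no-primary and rabbit IgG controls reveal background from the detection system and general antibody sticking, but they cannot exclude either primary recognizing another protein. How much would that matter? A constant off-target signal would add to both groups, shrinking the fold change while preserving its direction. To hide a real rise, it would have to overwhelm the specific signal or fall after injury by a matching amount, and nothing here suggests either. Knockout tissue or a second antibody against another epitope would strengthen the identification, but the prediction does not change.

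We could also lose a difference by developing the DAB until both groups saturate. A shared development time that leaves sham sections lightly stained takes care of that, and staining the groups together makes it easy.

If the hypothesis is right, we should see stronger staining, with higher background-corrected optical density, for both IL-33 and ST2 in the right red nucleus of injured rats than in the right nucleus of shams. Shams may still show basal staining, and the left nucleus should look similar between groups.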